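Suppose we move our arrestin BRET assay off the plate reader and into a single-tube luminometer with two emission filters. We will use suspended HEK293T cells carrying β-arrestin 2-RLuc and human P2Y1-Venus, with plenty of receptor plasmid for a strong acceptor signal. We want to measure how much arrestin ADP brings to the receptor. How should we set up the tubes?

Start with the transfection. In tubes as in plates, abundant P2Y1 recruits arrestin before ligand arrives, so expect a raised baseline and no detectable ADP response. Hold arrestin plasmid fixed and try your planned receptor amount, a tenth and a hundredth, plus arrestin alone. At each level, read vehicle, ADP and the inverse agonist MRS2179 after 15 minutes, with ligands at 10 µM. With less receptor, the ADP response appears and the MRS2179 response fades. Save high expression for inverse agonists, and measure ADP where its rise is clearest and reproducible.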